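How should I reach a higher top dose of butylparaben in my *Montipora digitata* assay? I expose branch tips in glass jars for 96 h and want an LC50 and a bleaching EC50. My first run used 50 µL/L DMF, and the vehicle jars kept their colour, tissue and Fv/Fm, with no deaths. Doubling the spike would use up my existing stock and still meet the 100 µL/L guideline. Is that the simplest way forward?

**Best answer:** Saturate the seawater directly, which gives you the highest stable dissolved dose with no vehicle at all.

Even 50 µL/L DMF is in the range where this coral can push out its mesenterial filaments, a sign of stress. Healthy colour, tissue, Fv/Fm and survival cannot rule that out, because they can persist at around thirty times your present dose.

Put excess butylparaben in a glass flask of seawater and stir at assay temperature for a minimum of 48 h. Wait at least an hour for settling, then transfer the clear central 80% by glass pipette. Use it neat for the top jars and dilute for the others. Replace the water halfway through, and assay it fresh and used so you know the real exposure.

If you are tied to DMF, drop to roughly 6 µL/L or below throughout. Nobody has established a safe level, and the evidence comes from just one clone. Inspect vehicle and plain seawater jars under a stereomicroscope for ejected threads and deeply withdrawn polyps. If vehicle jars show these more often, cut the DMF again and regard your estimates as possibly confounded.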